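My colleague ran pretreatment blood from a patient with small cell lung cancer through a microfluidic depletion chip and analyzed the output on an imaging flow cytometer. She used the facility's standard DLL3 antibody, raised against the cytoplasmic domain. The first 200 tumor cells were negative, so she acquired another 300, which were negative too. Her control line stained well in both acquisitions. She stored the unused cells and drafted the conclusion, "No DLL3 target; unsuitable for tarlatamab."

The acquisition was careful, but the conclusion goes beyond what her antibody can show. Tarlatamab attaches to DLL3's extracellular domain, which she never examined. It appears that a tumor can splice the tail differently, lose the diagnostic epitope and still respond. Evidence for this is slight, and low expression remains plausible, but neither of her safeguards distinguishes the two. Additional cells could all carry the same variant, and the control line would stain regardless.

She should replace the conclusion with "DLL3 cytoplasmic epitope not detected; a variant retaining the tarlatamab binding site is not excluded". The judgment about suitability should be deleted.

Next, she should divide the stored cells. One portion should be stained with a validated extracellular antibody, ideally without permeabilization, and imaged for membrane signal. The other should supply RNA for amplifying and sequencing the tail-encoding region, with her positive line run in parallel.

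Membrane staining plus altered splicing would support a false negative. Absence of both domains, with little transcript, would support low expression in this sample. Either finding should be labeled exploratory, since the workup is not clinically validated.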